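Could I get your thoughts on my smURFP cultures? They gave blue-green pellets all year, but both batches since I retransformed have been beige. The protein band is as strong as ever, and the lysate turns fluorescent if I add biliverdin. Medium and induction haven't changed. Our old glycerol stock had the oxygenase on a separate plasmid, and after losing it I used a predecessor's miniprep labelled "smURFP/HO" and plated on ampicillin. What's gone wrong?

Your cells have almost certainly lost the heme oxygenase. The strong band and biliverdin rescue show that smURFP is fine and simply lacks its chromophore. There are three plausible explanations, likeliest first:

1. The miniprep is a mixture of two plasmids from a co-transformed strain. Ampicillin selects only the smURFP plasmid, and few transformants take up both. Look up the oxygenase plasmid's marker and retransform with both antibiotics. If you get no colonies, select for the oxygenase alone, then introduce smURFP.
2. The tube contains only the smURFP plasmid, whatever the label says. You would need the oxygenase from a colleague or Addgene.
3. It is one plasmid carrying both genes, but the oxygenase is damaged or needs a different inducer. Sequencing will tell you whether to replace it or change the induction.

The quickest test is to transform the miniprep and plate on ampicillin, the second antibiotic and both together, allowing an hour of recovery first. If nobody remembers the marker, try chloramphenicol, kanamycin and spectinomycin separately, with untransformed cells as a control because some expression strains are already resistant. Growth on a second antibiotic supports the first explanation and probably recovers your missing plasmid. Run a diagnostic digest meanwhile, or send it for whole-plasmid sequencing, bearing in mind that either could miss a scarce, low-copy partner.

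Before scaling up, induce a few colonies in 5 mL cultures with full selection, and make duplicate glycerol stocks from the uninduced starter of one that turns blue-green. Store each plasmid separately too. If colour returns but is weak, about 0.5 mM 5-aminolevulinic acid at induction can boost the heme supply. Try tenfold less smURFP inducer as well, since strong expression can leave most chains empty, probably by outrunning the biliverdin supply.

Keep the beige batches. Add roughly a twofold molar excess of biliverdin to the cleared lysate, leave it overnight at 4 °C in the dark and purify as usual to remove free pigment. That also works as a fallback until you have the oxygenase again. If you need both sites of the dimer filled, shake the purified protein with a tenfold molar excess in PBS with 10% fetal bovine serum for 24 hours at 37 °C, then repurify. Protein that started empty may not saturate, so check by intact-protein LC-MS, where loaded chains are about 583 Da heavier.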